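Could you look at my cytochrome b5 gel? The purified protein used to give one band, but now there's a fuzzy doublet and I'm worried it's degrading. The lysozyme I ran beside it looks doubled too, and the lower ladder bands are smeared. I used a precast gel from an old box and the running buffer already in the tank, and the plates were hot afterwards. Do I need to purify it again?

No, don't repurify yet. I can't see the gel here, but doubled lysozyme and a smeared ladder point to the run, since degradation of your b5 would affect neither. The heat makes exhausted or wrongly mixed buffer my first suspect, with the old gel close behind. Both particularly spoil the resolution of small proteins.

Rinse the tank and rerun with an in-date gel and fresh buffer that matches its chemistry. Use 15% or 4 to 20% Tris-glycine, or Bis-Tris with MES buffer. Load 1 to 2 µg in fresh reducing sample buffer, check that the inner chamber isn't leaking, and run at about 100 to 120 V with the outer chamber well filled. Include lysozyme and, if you have one, an earlier frozen b5 aliquot. If only old gels are available, cast your own.

If everything is sharp and b5 is single, carry on. If b5 alone remains doubled, intact mass spectrometry will show whether it is clipped. Full-length b5 can lose its membrane anchor while keeping its colour and oxidised Soret peak near 413 nm, so a normal spectrum won't exclude that. Only then would I repurify, with protease inhibitors. Meanwhile, keep a working aliquot on ice and the rest frozen.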